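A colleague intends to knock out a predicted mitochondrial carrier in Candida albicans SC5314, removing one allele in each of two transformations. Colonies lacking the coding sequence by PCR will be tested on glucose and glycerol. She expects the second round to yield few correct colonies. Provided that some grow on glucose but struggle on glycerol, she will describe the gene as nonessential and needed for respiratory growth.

The natural safeguard is to collect several independent nulls and see whether they agree. Yet every one could carry loss of heterozygosity (LOH) over most of the chromosome while passing PCR. KSR1 nulls in this lineage show that pattern, and her locus needs checking. Such clones would establish neither of her claims.

She should first type a few parental heterozygous sites near the gene and on both arms, covering the parent, all nulls and unscreened controls edited identically. She should then sequence the starting strain, the single-allele intermediate and the chosen nulls. LOH appears where alternate reads divided by total reads shifts from roughly 0.5 to 0 or 1 over consecutive sites, including short runs beside the gene. Copy number, calculated per 500 bases as 2 × mean window depth / median nuclear depth, separates copy-neutral LOH from chromosome loss.

If all nulls have large LOH and controls have none, essentiality remains open, and a conditional shut-off in a verified heterozygous strain is worth trying first. My recommendation is to approve the glycerol tests only for nulls with parental heterozygosity and no other suspect changes.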